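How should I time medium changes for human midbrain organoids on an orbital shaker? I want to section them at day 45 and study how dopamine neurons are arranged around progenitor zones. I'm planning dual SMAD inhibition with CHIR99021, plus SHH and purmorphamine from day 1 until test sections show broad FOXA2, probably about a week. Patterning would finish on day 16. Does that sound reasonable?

Don't let FOXA2 set the withdrawal date. In feeder-free midbrain differentiation of at least one human line, continued purmorphamine markedly boosts the day 13 EN1-positive fraction while FOXA2, LMX1A and OTX2 stay level. Organoids may behave differently, so stain yours for all four. If just EN1 is sparse, split a batch, keeping 2 µM purmorphamine through day 16 in one otherwise identical flask. Count EN1/LMX1A double-positive cells among all nuclei across whole sections. If that flask wins without losing FOXA2 or OTX2, confirm with two more batches and switch.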